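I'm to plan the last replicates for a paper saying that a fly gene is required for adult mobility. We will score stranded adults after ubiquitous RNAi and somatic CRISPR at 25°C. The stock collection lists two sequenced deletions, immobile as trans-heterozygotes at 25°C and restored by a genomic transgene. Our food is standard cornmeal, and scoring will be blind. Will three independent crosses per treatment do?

Two methods are meeting at one commonplace symptom, and tests with a shared soft spot can agree falsely. Different antibodies can pick the same wrong band on a blot, probably through a common cross-reaction. In flies, RNAi and somatic CRISPR can each cause general sickness, making a dispensable gene look necessary.

For that to mislead me, though, their agreement would have to be carrying the claim. Here germline nulls already have the same defect at the same temperature, and restoring the gene cures it. The requirement stands on evidence that involves neither of my treatments.

I'll go ahead with three independent crosses each and the usual driver controls, treat the cross as the replicate, and report the proportions stranded, citing the deletions and rescue for the requirement.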